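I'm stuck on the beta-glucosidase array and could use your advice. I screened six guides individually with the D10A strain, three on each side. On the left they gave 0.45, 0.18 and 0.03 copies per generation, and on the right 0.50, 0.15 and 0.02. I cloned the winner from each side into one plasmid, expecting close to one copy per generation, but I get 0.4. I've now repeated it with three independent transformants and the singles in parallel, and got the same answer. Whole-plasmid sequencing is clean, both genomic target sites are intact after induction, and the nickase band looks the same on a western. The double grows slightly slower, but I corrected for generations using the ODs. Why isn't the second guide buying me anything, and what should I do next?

My best bet is that two strong nicks are interfering. Strong pairs can be less than additive, possibly because simultaneous breaks at both ends prevent productive repair. Unequal pairs can beat the sum, though the best ratio is uncertain.

Try right 0.50 with left 0.18, and left 0.45 with right 0.15. Include the weak partners too, since nearly inactive guides can still help. Run triplicates beside the singles and a no-guide control, and choose by absolute gain.

Alternatively, the guides may share limiting nickase, which a western wouldn't reveal. Pair each winner with a non-targeting guide, in each cassette position. If rates roughly halve, suspect competition or weaker guide expression, and try more nickase or separate guide cassettes. Double nicking may also cause contractions or kill expanding cells, which OD correction wouldn't account for. Check about 20 colonies per strain for shortened arrays.

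If no pair wins, simply use the 0.50 guide for longer. Twenty generations should add about ten copies.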